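How can a kidney stone contain living bacteria and still grow nothing? After brief hand grinding, the organisms probably remain lodged in coarse grit and never reach the plate. A heavily colonised stone usually grows anyway, but a sparse population can vanish unless the stone is beaten to a slurry. In general, incomplete opening costs you the faintest positives.

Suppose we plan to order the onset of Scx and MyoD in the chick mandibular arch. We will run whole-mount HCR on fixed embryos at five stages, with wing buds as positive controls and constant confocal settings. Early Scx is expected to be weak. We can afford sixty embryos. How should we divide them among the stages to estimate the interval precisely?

Notice that every replicate requires probes to enter a solid block of tissue. If a barrier hides weak signals, repetition simply reproduces the miss. The arch is our stone, and the earliest transcripts are our sparse microbes, although we must open the sample without losing its anatomy. In mouse jaw, whole mounts overlook early Scx and create an apparent lag behind MyoD, possibly through poor penetration. In chick this is only a suspicion, but we could spend our embryos around the wrong stage.

So allocate them after a pilot on fresh-frozen sections. Cut several unfixed heads at 12–20 µm, fix on the slide, and compare with stage-matched whole mounts. If the problem carries over, sections should reveal Scx in arches that look blank whole. Wing signal and extra probe cannot settle that. Work backward until sections are negative, then concentrate your remaining embryos around each gene's first appearance, scoring those on sections too.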